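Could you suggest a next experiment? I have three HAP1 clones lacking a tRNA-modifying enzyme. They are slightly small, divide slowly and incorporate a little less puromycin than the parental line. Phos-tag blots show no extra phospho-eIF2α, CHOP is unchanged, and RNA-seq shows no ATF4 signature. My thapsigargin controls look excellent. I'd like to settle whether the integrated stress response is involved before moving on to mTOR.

Keep the question open for now. Mild, long-standing activation can leave all three readouts unchanged, and adaptation may dampen them together, so their agreement does not exclude it. Your thapsigargin controls establish only that you can see a strong response. I would measure ATF4 translation as follows.

1. Transduce the parental line and all three clones with a red fluorescent protein preceded by ATF4's two upstream open reading frames. The construct should also express GFP from a second copy of the same promoter, which controls for promoter activity and your reduced global translation. Stay below 50% transduction and use identical sorting gates.
2. Split every line between vehicle and ISRIB, an inhibitor of the response. Start at 500 nM for 24 hours. Verify that 250 nM thapsigargin overnight induces the reporter, and titrate both drugs for HAP1.
3. Collect 5,000 or more single cells per sample on the cytometer, on four separate days. Use days as replicates, and let their scatter tell you whether you need more.
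4. Compute red/GFP for every cell. R is the sample's median divided by the median of that day's vehicle-treated parental cells.
5. Restore the enzyme with a blue fluorescent tag, alongside a tag-only control, and compare R among blue-positive cells.

Call the response active if R is reproducibly above 1 across clones and both ISRIB and the restored enzyme move it toward parental levels. Plot the colors separately, because a GFP drop can mimic induction. ISRIB may also lower the parental ratio, so test the genotype-by-treatment interaction.

Expect any shift to be small. The approach has little validation and no established threshold, so ribosome profiling is worthwhile if available. Look for more ATF4 footprints without correspondingly more mRNA.

Finally, measure size, translation and growth after seven to nine days of ISRIB. An active response may explain only some of them.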